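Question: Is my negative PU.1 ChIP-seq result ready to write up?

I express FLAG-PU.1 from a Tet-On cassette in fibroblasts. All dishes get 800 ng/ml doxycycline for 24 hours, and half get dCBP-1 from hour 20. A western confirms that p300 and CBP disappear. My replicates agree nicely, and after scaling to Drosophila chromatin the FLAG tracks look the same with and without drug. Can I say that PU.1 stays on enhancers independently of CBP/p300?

Best answer: Not until you have blotted for FLAG. For now, you can say only that signal was unchanged at equal doxycycline doses.

Removing CBP/p300, even briefly, can increase output from an inducible cassette. That matters because, short of saturation:

ChIP signal ∝ protein abundance × binding per molecule

Suppose the drug doubled your PU.1 and halved its binding. You would get exactly the tracks you describe. Fly chromatin corrects technical recovery, replicates repeat the same bias, and your western shows only that the drug hit its target. Dividing by FLAG intensity will not rescue the data, as saturable or cooperative binding breaks the proportionality.

Here is what to do.

1. Make nuclear extracts after the same 24-hour induction and four-hour treatment, and measure FLAG on a quantitative, unsaturated blot. If levels already match, you need no new doses.
2. Otherwise, keep vehicle cells at 800 ng/ml and titrate doxycycline in the degrader arm until FLAG matches. For a rise, you might try 200, 350, 500 and 650 ng/ml. Ideally, the shared level should resemble that in cells which normally make PU.1.
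3. Redo the ChIP at those doses, verifying both the match and the depletion in that batch.
4. Quantify signal separately at sites rich and poor in CBP/p300 before induction. Don't rely on peak totals, which can climb when a factor disperses.
5. Back it up with a catalytic inhibitor or an interaction-deficient mutant. Check abundance again, because a mutant line may need a very different dose.

If enhancer signal survives all that, PU.1 largely does without CBP/p300 for staying bound over those four hours.

Increased expression has been documented in only one line, and masking has been reasoned rather than shown directly. Step 1 tells you whether your fibroblasts are affected.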